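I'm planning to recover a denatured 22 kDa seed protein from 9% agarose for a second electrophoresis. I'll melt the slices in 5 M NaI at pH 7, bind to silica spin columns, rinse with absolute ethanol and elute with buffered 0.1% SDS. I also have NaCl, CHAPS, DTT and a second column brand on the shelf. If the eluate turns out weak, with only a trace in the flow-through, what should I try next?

That pattern would mean that material had gone into a capture step and come out in neither direction, after being heated on the way in. In such cases it is tempting to work on the step where the shortfall becomes visible. But a molecule may have become hard to release well before then, and prevention can succeed where a stronger release treatment fails.

Your protein would most likely be sitting on the silica. One suggested reason is that it oxidises in the hot melt and forms crosslinked aggregates. Improving binding could win back only the trace that ran through, and fortifying the eluent could cost you several slices for little return. Even 2% DTT there leaves recovery poor.

So take a new slice and put the DTT in at the beginning, freshly made and at about 1%, before any heating. This is the change that substantially improves elution. Run it beside a slice without DTT, comparing equal proportions of input, desalted flow-through and eluate. You should see a stronger eluate and much the same flow-through. To trim that smaller loss too, include 1 M NaCl with the 5 M NaI and set the pH just below 5, which modestly helps proteins as small as yours.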